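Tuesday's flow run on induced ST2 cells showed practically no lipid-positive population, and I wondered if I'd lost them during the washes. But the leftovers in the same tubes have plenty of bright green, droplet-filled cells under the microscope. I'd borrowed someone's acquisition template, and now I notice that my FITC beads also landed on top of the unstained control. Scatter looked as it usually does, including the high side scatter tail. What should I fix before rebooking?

Fix the green channel settings in that borrowed template. FITC beads should sit far above unstained cells whatever happened in your washes, and the green leftovers and usual side scatter tail suggest your adipocytes were there.

1. Check that the plots show the right detector, normally 488 nm excitation with a filter near 530/30. Borrowed labels can mislead, so look through every recorded channel in Tuesday's bead file.
2. Check whether the voltage or gain was far too low. Start from the facility defaults, with unstained cells just above the noise and your brightest cells on scale.
3. Clear any inherited compensation, use a log or biexponential axis, and make sure the gates include the high side scatter tail.

If the beads separate once you correct the display or compensation, you can probably reanalyze Tuesday's files without rebooking. An unrecorded channel or inadequate voltage means a rerun.

Before preparing more cells, ask for five minutes with fresh beads and a blank experiment. If those also look negative, have the operator check the filter, detector and laser delay against the daily QC, or use another instrument.

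For the rerun, bring unstained induced cells and stained uninduced cells. Set the positive gate on the latter, since lipid dyes give some background in all cells, then save your own template.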